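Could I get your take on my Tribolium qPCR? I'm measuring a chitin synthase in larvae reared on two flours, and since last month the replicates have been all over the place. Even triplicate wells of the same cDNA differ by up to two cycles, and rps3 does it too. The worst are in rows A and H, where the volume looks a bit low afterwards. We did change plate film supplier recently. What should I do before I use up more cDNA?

This looks like evaporation through a poor seal, most likely from the new film. You can check without using cDNA.

1. Fill two plates with dyed water at your usual volume and seal one with each film, borrowing some if necessary. Weigh before and after cycling, and inspect rows A and H.

2. If only the new film leaks, switch back. Check whether it's pressure-activated, as those need very firm rubbing with an applicator, especially around the edges.

3. If both leak, check the heated lid's temperature and pressure, and look for warped plates.

4. Confirm the fix with rps3 on spare pooled cDNA in edge and centre wells, aiming for replicates within 0.3 cycles. If scatter persists without volume loss, check mixing and pipettes.

Rerun the affected plates, since normalising to rps3 can't correct evaporation from individual wells.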